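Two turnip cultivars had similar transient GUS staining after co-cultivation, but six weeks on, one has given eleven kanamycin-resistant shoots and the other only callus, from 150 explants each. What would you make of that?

Most likely the second cultivar regenerates poorly, which is common in turnip. Similar transient GUS shows that T-DNA is getting in, but says little about integration or shoot formation. I'd consider these causes, in order:

1. The medium doesn't suit it. Try 2 to 5 mg/L BAP with 0.1 to 1 mg/L NAA and 3 to 5 mg/L silver nitrate, using cotyledonary petioles from four-day seedlings. Compare NAA levels on infected explants, which may need more than uninfected ones.
2. Kanamycin or infection is suppressing its shoots. Use the lowest dose that stops untransformed shoots, delay selection by a week, and dilute the Agrobacterium if explants brown.
3. Stable transformation is poor, or misses the cells that make shoots. Try two days of preculture and another strain.

To separate these, stain some callus now. Solid blue sectors at six weeks indicate stable transformation and point to regeneration, provided your GUS has an intron to exclude bacterial staining. Then plate about 30 explants per cultivar in three groups: uninfected without kanamycin, infected without it, and infected with it. The first step where the second cultivar fails identifies the problem. If that's infection and a gentler inoculum doesn't help, try 50 µM tenoxicam, which dampens plant defences, in the germination medium only. It can improve regeneration after infection in Chinese cabbage but is uncertain in turnip, so include a solvent control.

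Meanwhile, give the remaining callus another month on fresh medium with silver and less auxin. Confirm the eleven shoots by GUS or PCR, since escapes are common. If they hold up, about 7% is good for turnip, and you could transform that cultivar and cross the transgene over.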